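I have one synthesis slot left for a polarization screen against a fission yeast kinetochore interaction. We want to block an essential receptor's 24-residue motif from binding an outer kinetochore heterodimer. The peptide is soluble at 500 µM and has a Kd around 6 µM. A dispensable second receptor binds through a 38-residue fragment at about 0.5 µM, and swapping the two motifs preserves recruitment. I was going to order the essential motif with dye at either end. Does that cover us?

Both versions could fail together. Solubility without dye does not establish solubility with it, and either version would need around 6 µM protein to be half bound. Evidence on dye-induced insolubility is limited, so yours might dissolve, but I would not stake the only order on it.

The motif swap suggests a shared site. Spend the slot on the labeled 38-residue fragment, with its ends unchanged, and the unlabeled essential motif.

When they arrive, check for tracer loss after centrifugation. Measure its Kd using the heterodimer, since larger assemblies can mask the site. Calculate protein as Kd × f/(1 − f) + f × L, where f is the bound fraction and L is total tracer. For f = 0.5, 50 nM tracer and an unchanged Kd, that is about 0.53 µM.

Compete with the essential motif up to 120 µM. You need a sigmoidal decline toward the tracer-only reading before screening. Repeat this control in plates with DMSO. Test hits by pull-down with the essential receptor, and expect that some will block both receptors.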